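Give an immunodeficient mouse ten thousand Borrelia cells, and a poorly colonising mutant can become as abundant as its parent. Give a tenth as many, and it falls far behind. The larger dose probably lets both strains approach a ceiling. Push any measurement to its limit, and real differences can vanish.

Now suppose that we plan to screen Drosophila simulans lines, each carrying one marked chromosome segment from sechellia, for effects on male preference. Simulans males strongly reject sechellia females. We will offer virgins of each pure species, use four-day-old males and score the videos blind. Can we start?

Once again we have an overwhelming stimulus, which may draw the full response even from a weakened system. The sechellia female is our large dose, and refusal is our maximal burden. A segment could reduce aversion substantially, produce no courtship, and be declared irrelevant.

For this pair, that is a suspicion, although it does happen with melanogaster duplications. So pilot F1 hybrid females first. They should carry the sechellia cue and be courted occasionally, and males with the whole donor chromosome should prefer them. If so, divide each line between F1 and simulans females. Melanogaster duplication carriers court much less overall, and our lines might too, so compare the two targets within each line.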